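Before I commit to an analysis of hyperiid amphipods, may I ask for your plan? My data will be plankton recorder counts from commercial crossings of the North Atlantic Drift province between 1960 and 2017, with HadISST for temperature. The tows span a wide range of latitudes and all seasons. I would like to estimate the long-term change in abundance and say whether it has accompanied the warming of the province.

Most people would adjust abundance for latitude and month, then set its year trend against provincial warming. That falls short here, because the Drift's sampled locations follow a different temperature trend even after those adjustments. They can show no warming, or cooling, and the shortfall can reach or exceed the whole regional signal of roughly 0.01–0.02°C a year.

Do the temperature work first. Make one table of the monthly 1° HadISST values matching your tows and another of every cell-month in the province. Run this regression on each:

temperature = month effect + a × (latitude − mean latitude) + b × (year − 1960) + Normal error

Look at the two b estimates and their 95% intervals. Only agreement in those slopes would justify using the regional rate, however alike the seasonal cycles appear.

Expect them to differ. This neither proves your amphipod trend biased nor corrects it. Estimate that trend as planned, print both temperature slopes beside it, and describe it as a change in the sampled amphipods, without calling it a province-wide response to warming.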